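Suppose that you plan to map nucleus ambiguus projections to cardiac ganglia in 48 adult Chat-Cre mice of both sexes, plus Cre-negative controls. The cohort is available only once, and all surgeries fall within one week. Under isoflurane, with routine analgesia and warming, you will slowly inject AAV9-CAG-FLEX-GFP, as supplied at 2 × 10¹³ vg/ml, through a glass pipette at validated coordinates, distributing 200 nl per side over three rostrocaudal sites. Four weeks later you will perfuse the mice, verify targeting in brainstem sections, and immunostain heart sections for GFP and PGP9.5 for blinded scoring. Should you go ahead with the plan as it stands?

We start at the pipette: 200 nl at 2 × 10¹³ vg/ml puts 4 × 10⁹ genomes into each side, around a very slender nucleus. Some could reach other cholinergic cells, notably the dorsal motor nucleus of the vagus, but our deposits are only about 67 nl each, that nucleus lies well dorsomedial, and the brainstem sections will reveal spread. Some will enter the blood, and cardiac ganglion neurons also express Cre, but a small leak diluted through a whole mouse should label few, and we can distinguish filled somata from terminal baskets.

Most of the vector stays local, where ambiguus neurons may take up many copies and make GFP from a very strong promoter for four weeks. That can give bright axons, but such expression can also kill neurons. Their cardiac terminals would then degenerate, and we would score sparse innervation while the survivors still confirmed correct targeting. Our Cre-negative controls make almost no GFP, so they could look perfectly healthy.

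The same vector enters the neighboring motor neurons serving the larynx, pharynx and esophagus. Since we inject both sides, injury there could mean impaired swallowing, aspiration or airway obstruction, and we could lose animals as well as axons. We can't calculate whether this lot crosses that threshold; that it might is a judgment from the titer and promoter.

Could we adjust as we go? Expression builds over two to three weeks, so all 48 mice would probably be injected before the first became ill, and we have no second cohort. Diluting blindly could instead leave the terminals too faint.

The risk of delayed toxicity is too plausible to commit the cohort as planned. We should first inject a few separately obtained Chat-Cre mice with stock and roughly fivefold and twentyfold dilutions, following weight and breathing for the full four weeks and then assessing ambiguus neuron survival. The cohort gets the lowest dose that labels cardiac terminals well without injury.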